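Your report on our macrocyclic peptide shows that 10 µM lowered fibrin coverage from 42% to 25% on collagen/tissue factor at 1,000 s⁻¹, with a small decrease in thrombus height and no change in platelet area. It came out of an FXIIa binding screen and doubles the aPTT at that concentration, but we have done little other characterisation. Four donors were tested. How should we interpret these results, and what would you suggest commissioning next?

The results suggest a moderate anticoagulant effect with platelet adhesion preserved, but they do not yet show that it comes from FXIIa inhibition. Fibrin coverage fell by about 40% in relative terms, and the slightly shorter thrombi would fit reduced thrombin generation. Four donors make this encouraging but preliminary, particularly for height, so check that each donor moved in the same direction.

The main question is selectivity. At this shear, fibrin formation on immobilised tissue factor can remain partly FXIIa-dependent, so an effect on this surface is not in itself a sign of off-target activity. That dependence varies between labs and needs checking with a reference blocker, as below. The peptide could also inhibit a downstream protease, and the doubled aPTT fits both explanations.

I would therefore commission a prothrombin time, thrombin time and protease panel first, as these are relatively cheap. Measure potency against FXIIa, FXIa, plasma kallikrein, FXa, thrombin and FVIIa/tissue factor, ideally adding FIXa and plasmin. A selective inhibitor should leave both clotting times unchanged, although normal results alone would not exclude FXIa or kallikrein inhibition.

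If that looks clean, follow with a flow concentration series, say 0.3 to 30 µM as solubility allows, in about six donors. Keep your current surface as the primary readout, alongside collagen alone and higher tissue factor, including vehicle, an inactive peptide analogue and an established FXIIa-blocking antibody. An on-target effect should follow the antibody's pattern across surfaces. The absolute drop may be smaller on collagen alone, which makes little fibrin in short runs, so compare differences in coverage alongside their baselines. The most informative condition is peptide added on top of saturating antibody, since any further fall in fibrin points to another target. Record fibrin onset time too, because endpoint coverage can hide a delay.

If the peptide proves selective but needs micromolar concentrations, check plasma stability and protein binding before optimising affinity. If it hits other proteases, address that chemically before buying more flow work. I would hold off on animal studies until then, and confirm activity against that species' FXIIa first. Preserved platelet area alone does not establish low bleeding risk.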